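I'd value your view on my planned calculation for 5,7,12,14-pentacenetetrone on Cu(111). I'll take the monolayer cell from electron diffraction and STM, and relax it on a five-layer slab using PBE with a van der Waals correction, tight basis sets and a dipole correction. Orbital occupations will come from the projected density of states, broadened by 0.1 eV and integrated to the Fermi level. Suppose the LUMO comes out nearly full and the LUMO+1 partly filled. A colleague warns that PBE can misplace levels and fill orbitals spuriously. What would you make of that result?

I imagine the molecule approaching the copper. It carries two quinone units, giving it two low-lying, closely spaced acceptor orbitals with substantial carbonyl character. The metal screens added charge, and the oxygens bend down to bond with copper. As electrons arrive, the C=O bonds lengthen and the rings become more aromatic, which stabilises the occupied state further. Electronic exchange takes femtoseconds and bond relaxation roughly picoseconds, so by the time diffraction or STM sees the layer, it has long since settled into the state the relaxation seeks.

Could PBE invent this charging? It places the isolated molecule's empty levels too low, but also omits the image-charge shift that lowers them at a metal, so the errors partly cancel. I would allow roughly a few tenths of an electronvolt to half an electronvolt here. That matters greatly for a narrow, weakly coupled level. This molecule should instead be chemisorbed, with broadened levels and stabilisation from bonding and relaxation of roughly an electronvolt. Emptying its LUMO would probably take a larger error than I expect. The LUMO+1 straddles the Fermi level and is more sensitive, although charging pushes back against level shifts and buffers its occupation. Swapping the two orbitals would not remove the involvement of both.

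I also wonder whether the 0.1 eV broadening could create the partial filling. It only moves weight lying close to the Fermi level, and hybridisation should broaden the resonance more than that, so the effect should be modest.

I would accept the result as substantial charge transfer that nearly fills the LUMO and reaches the LUMO+1. Your colleague's warning limits the precision of the fractions but probably does not overturn that picture. I would report approximate occupations and avoid equating their sum with net charge, since the oxygens also donate electrons back to copper.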